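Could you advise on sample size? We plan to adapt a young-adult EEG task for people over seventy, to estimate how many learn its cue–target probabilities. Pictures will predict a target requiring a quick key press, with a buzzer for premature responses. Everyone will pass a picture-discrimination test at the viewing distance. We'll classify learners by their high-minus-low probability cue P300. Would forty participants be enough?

Poor eyesight is the usual worry at that age, but your discrimination test covers it. My concern is that, to be counted, a person may have to act on the probabilities as well as know them. A criterion with an extra hurdle misses true cases however large the sample. Phage biologists meet this when they identify hosts by plaques: some bacteria yield new phage without the spread through agar that makes a plaque visible, and replicate plates just repeat the miss.

Your hurdle is probably preparing to press. Someone avoiding the buzzer may know the pictures and wait anyway, so more participants would only sharpen an underestimate. Laboratories don't all agree on this, and in older people I can only suspect it.

Before fixing the number, run a pilot to see whether the P300 follows cue use from trial to trial. In people who can report the probabilities, pair high- and low-probability trials within person at response-time tolerances of 5, 10 and 15 ms. Also compare their fastest and slowest thirds of high-probability trials. Inspect the confidence intervals, since targets after low-probability cues will be scarce and individual scores may be unreliable. If the effect goes with matching and comes back with speed, classify learners by a forced-choice test instead, and base your sample size on the precision you need for that proportion.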